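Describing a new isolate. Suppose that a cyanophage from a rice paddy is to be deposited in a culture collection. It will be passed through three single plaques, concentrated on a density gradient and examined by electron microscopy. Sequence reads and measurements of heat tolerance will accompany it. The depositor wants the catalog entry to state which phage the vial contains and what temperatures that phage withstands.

Most workers would accept repeated picking and uniform particles as proof of purity. Yet two dissimilar genomes can survive picking and banding together. One cyanophage stock is the only known example, and the frequency is unknown.

Sequence nuclease-treated particles from the tested stock, assemble every clean read de novo and count complete viral genomes. Map back to look for unexplained reads and consistently mixed bases. Where several genomes emerge, test single-plaque lysates and uninfected host by genome-specific PCR. List heat tolerance as a property of the stock until it proves to be one phage.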